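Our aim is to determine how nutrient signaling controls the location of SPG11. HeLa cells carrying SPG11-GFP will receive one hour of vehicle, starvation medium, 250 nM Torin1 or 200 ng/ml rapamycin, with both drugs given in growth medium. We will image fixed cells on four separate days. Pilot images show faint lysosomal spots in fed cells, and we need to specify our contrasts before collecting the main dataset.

The conventional contrast would pool all three treatments as "mTOR off." Pooling would blend opposite responses. Starvation frees lysosomes of mTORC1 and increases SPG11 recruitment, whereas the drugs retain mTORC1 there and reduce recruitment below the fed baseline.

1. We will tabulate expected kinase activity, Rag nucleotide state and mTORC1 location for each arm, basing predictions on location.
2. We will co-stain mTOR and LAMP1 to verify dispersal with starvation and retention with the drugs, which substrate phosphorylation cannot reveal.
3. We will amplify GFP with an antibody and use RagC knockdown to establish the lowest measurable signal.
4. We will score puncta per cell with a fixed threshold, retaining zeros and disregarding overall brightness.
5. We will divide each arm's mean by that day's vehicle mean. We predict a ratio above one for starvation and below one for each inhibitor.

We specify no fold change because the imaging evidence is qualitative. Exclusion by mTORC1 will be presented as a hypothesis, tested separately by asking whether RAPTOR knockdown prevents the drug-induced loss.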